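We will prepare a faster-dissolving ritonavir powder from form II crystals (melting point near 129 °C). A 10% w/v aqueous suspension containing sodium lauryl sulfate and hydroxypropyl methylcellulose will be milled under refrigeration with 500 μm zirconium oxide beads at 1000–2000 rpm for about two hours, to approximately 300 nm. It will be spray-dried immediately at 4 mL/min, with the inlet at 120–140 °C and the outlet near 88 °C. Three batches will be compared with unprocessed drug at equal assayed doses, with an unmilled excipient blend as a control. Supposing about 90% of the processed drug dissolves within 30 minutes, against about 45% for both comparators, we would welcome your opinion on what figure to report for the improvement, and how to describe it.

Drug lost on the beads or dryer walls reduces yield, but dosing by assay removes that loss from the comparison. Milling and drying could also change the solid form. However, form II is the stable polymorph, milling is cold and aqueous, and evaporative cooling keeps particles near or below the 88 °C outlet temperature, well under the melting point. Extensive amorphisation is therefore unlikely, and some surface disorder would affect the explanation without changing the measured gain.

At sampling, undissolved 300 nm particles could pass a 0.45 µm filter and count as dissolved. To explain the gap, half the reported drug would have to remain solid. Under sink conditions, such small particles should dissolve within minutes, making this unlikely. It would matter if the comparators' 45% were a saturation plateau, which their later time points will show.

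Assuming the usual sink conditions, the figure to report is about twice as much drug dissolved at 30 minutes: 90% versus 45%, a gain of 45 percentage points in the stated medium. The matching excipient control attributes this to milling and spray drying, most plausibly through increased surface area. It should be described as faster in vitro dissolution, without implying a doubled rate constant, solubility or bioavailability.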